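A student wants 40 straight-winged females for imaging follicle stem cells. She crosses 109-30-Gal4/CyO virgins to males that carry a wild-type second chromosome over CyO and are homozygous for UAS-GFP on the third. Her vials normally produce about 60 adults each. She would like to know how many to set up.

**1. When would this driver upset the usual ratio?**

The 109-30-Gal4 insertion lies in *sickie* (*sick*), so it counts as a mutant copy of that gene. It fails to complement the lethal allele sick^NP0608, and crossing those two stocks over CyO gives essentially no straight-winged adults. The concern arises when the other parent also contributes a defective or deleted *sick*.

**2. Does that apply to these fathers?**

No. Their non-balancer second chromosome is wild type, so every straight-winged daughter receives a working *sick* gene. The reporter is on another chromosome. Ordinary segregation applies: CyO/CyO animals die, and one third of the adults have straight wings. All of those carry both the driver and the reporter.

**3. How many vials does she need?**

For N females, A adults per vial and a desired fraction f, the average requirement is 2N/(Af). That gives (2 × 40)/(60 × 1/3) = 4 vials. She should go ahead, adding a fifth to cover normal variation in yield.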